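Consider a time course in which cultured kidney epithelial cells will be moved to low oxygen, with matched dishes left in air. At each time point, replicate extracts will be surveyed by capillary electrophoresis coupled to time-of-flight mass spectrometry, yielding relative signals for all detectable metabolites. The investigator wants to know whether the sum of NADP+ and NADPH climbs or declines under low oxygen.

An untargeted measurement can show the NADP pool moving opposite to its true direction, even with replicates and controls. This rests on one unexplained case in cultured cancer cells. Whether it extends to this instrument and these cells must be checked, and a smooth time course is no check, since every point could share a bias.

Prepare new cultures of both groups for the time points of interest, as stored extracts carry any earlier changes with them. After two PBS washes, and without trypsin, quench on dry ice using acidified 2:2:1 acetonitrile:methanol:water with 15N5-ADP as internal standard. Protect NADPH by promptly raising the pH to 8 with 2 M ammonium bicarbonate, at 3 volumes per 22 of extract. Freeze-thaw and sonicate three times and centrifuge, holding extracts on ice. Determine each form by calibrated, targeted LC-MS, sum them, and express both methods per cell.

Where the methods concur, report the direction. Where they differ, test recovery with spikes of each form in both groups at extraction. Report the targeted finding with the disagreement, or neither direction if unequal recovery could explain that finding.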